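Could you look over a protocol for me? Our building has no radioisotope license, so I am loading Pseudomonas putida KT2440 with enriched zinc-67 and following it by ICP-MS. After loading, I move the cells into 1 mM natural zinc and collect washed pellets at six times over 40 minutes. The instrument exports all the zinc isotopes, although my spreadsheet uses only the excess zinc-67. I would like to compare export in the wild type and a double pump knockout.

Use the other isotopes too, because their sum tells you whether your chase is overloading the cells. At 1 mM, the knockout may take in zinc faster than it can export it. The surplus can dilute the label or inhibit the cells, so a stronger chase may release label more slowly.

1. Measure both growth IC50 values in your assay medium. Losing pumps can lower tolerance over a hundredfold.
2. Try several doses, starting around a tenth of each IC50 and keeping a large excess over the tracer. Include unchased cells and a 100 µM EDTA chase, since a mild zinc chase may leave reuptake running.
3. Calculate total zinc and excess zinc-67 per cell before and after chasing. Do not fit the isotope ratio, which falls through influx alone.
4. Fit retained label to C0 × exp(−kt), and compare k and the fraction retained.
5. Go lower wherever label loss slows while total zinc soars.

Evidence for the slowdown is limited, and stable-isotope endpoints may not show it. Equal label loss at two doses therefore does not rule out overload, so always read the totals.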